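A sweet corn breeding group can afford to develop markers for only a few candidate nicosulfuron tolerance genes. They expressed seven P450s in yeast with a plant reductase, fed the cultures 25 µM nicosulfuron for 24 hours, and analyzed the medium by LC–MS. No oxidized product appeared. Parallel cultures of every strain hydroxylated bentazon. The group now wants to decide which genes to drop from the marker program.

**Which genes do these data rule out?**

They rule out none. Intact yeast can yield no detectable nicosulfuron product even when its microsomes hydroxylate the herbicide readily. Poor uptake is suspected but unmeasured. Bentazon turnover cannot validate a negative for another substrate.

**What experiment should guide the shortlist?**

Prepare microsomes from each strain. Incubate 250 µg protein with 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, at 28 °C for 20–120 minutes. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and run LC–MS promptly. Maize CYP81A9, assayed alongside, must convert nicosulfuron. Prioritize genes giving NADPH-dependent product at m/z 427 above empty-vector background, confirmed by accurate mass and fragmentation.

**Could microsomes alone settle the shortlist for other herbicides?**

They might not, because pinoxaden and clodinafop oxidation can appear only in living cultures. Unless a control validates microsomes for that herbicide, follow negatives with 24-hour whole-cell feeding beside empty-vector yeast, even when expression is confirmed.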